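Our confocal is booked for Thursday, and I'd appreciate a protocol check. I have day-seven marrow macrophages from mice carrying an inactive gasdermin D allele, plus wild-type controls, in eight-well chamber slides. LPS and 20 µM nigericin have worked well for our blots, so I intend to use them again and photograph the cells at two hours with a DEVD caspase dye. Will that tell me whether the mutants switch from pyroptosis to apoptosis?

Keep nigericin for blots, but use 5 mM ATP on Thursday. With nigericin, mutants can appear bloated and necrotic even as apoptotic caspases operate. The suspected cause is osmotic stress from the ionophore. An endpoint DEVD image won't rescue the interpretation, because pyroptosis also gives a signal.

1. Give both genotypes 100 ng/mL LPS for three hours. One hour in, add DEVD dye and 0.1 µg/mL propidium iodide (PI).
2. Reserve one chamber for ATP plus an NLRP3 inhibitor, since ATP causes blebbing through its receptor. Temporary blebs are not death.
3. Photograph the baseline, add ATP, and immediately start imaging every three minutes for three hours.
4. Measure how long DEVD precedes PI in each cell. The wild-type range defines simultaneous, and mutant population curves should show a lead of roughly an hour.
5. Count shrinking, fragmenting cells with a clear lead as apoptotic, even if they later burst. Count swelling with simultaneous onset as primary lysis, and list mismatches as ambiguous.

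Experience elsewhere is mixed, so include a mutant nigericin chamber to check the difference yourself.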